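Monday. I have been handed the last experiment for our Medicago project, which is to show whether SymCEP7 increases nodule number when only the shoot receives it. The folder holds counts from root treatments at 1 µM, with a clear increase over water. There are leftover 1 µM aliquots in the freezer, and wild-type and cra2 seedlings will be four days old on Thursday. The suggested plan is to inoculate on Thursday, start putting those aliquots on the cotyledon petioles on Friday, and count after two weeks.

What will the receptor actually see? CRA2 acts in the shoot vasculature, and most root-applied peptide stays outside the endodermis. My droplets skip that barrier, so I cannot borrow the root dose. On petioles, I should expect 1 µM to give fewer, later nodules, 100 nM to look like water, and 10 pM to 10 nM to give more. Nobody knows why the excess inhibits.

I will therefore run tenfold steps from 1 µM down to 1 pM, plus water, with about 24 plants each. My positive control is 10 nM, which should fail in cra2.

Friday is probably too late, since the root zone stays susceptible for only about 48 hours. The timing evidence is thin, but starting on Thursday costs nothing. Any root comparison must begin by Tuesday.

I will apply 10 µl, top up daily for five days, and watch for runoff. I will count early and on day 14, test each dose against water with two-sided tests, and repeat independently. If nothing improves, I will try lower doses before blaming delivery.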